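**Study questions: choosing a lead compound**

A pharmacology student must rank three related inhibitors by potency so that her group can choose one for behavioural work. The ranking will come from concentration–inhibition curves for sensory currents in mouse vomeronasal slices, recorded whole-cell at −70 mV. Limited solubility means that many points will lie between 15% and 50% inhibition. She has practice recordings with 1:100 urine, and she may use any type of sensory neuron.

The usual course is to continue with urine, but its current of a few picoamperes leaves modest inhibition buried in noise, so the ranking could be arbitrary.

**1. What should she change first?**

She should stimulate with 10 nM 17β-estradiol 3,17-disulfate (E1050) and search the apical layer for responders. They are uncommon, but she can budget on roughly 500 pA from each. A 20% reduction is then 100 pA instead of about 0.6 pA. Support for that amplitude is limited, so she should verify it in pilot cells.

**2. How does she obtain points good enough to compare?**

She repeats 5 s pulses in matched vehicle to find the recovery interval, rundown and coefficient of variation (CV). She takes enough pulses per condition, n, to bring CV × √(2/n) under 0.07. Each point is 1 − I(drug)/I(control) from one cell, with recovery confirmed after washout.

**3. Does the best compound necessarily block TRPC2?**

No. It could act at the receptor or at downstream channels, so her ranking is of apparent IC50 values.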